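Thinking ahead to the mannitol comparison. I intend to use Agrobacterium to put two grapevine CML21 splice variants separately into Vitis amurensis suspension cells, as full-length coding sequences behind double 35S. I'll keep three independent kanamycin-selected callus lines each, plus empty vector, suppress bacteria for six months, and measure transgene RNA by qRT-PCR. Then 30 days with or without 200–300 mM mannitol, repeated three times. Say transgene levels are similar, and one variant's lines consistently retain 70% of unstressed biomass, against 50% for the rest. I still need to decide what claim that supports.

Let's ask what this test relies on. Mannitol assays, familiar from Arabidopsis seedlings, assume that the compound lowers water potential without serving as a significant food source. That fails in plants such as celery, which use mannitol readily, but it is a reasonable assumption for grape callus growing on sucrose. Our controls losing half their biomass fits a real stress. What callus lacks is roots, stomata and vasculature, so our claim has to stay at the level of cell growth.

Next we consider whether the extra copy silences native CML21. Double 35S constructs can cause cosuppression, but to explain our result it would have to occur consistently in three independent lines of one variant and spare the other, despite their largely shared sequence. Silencing would also tend to destroy the transgene RNA, which we find at similar levels. That makes it an unlikely explanation, and qRT-PCR against the native untranslated regions would check it cheaply.

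Then we look at the ratio itself. Slow-growing lines can retain a higher percentage simply because they had less growth to lose, and fresh weight partly measures water. To explain 70% against 50%, the lines would need a sizeable difference in unstressed growth or water content. Nothing given suggests that, and we can show it by reporting absolute gains and dry weights. Independent lines also make insertion effects or culture drift unlikely to track one construct.

So we can claim that constitutive overexpression of this splice variant improves biomass retention under mannitol-induced osmotic stress in V. amurensis callus, by about 20 percentage points, while the other variant gives no detectable benefit at similar transcript levels. That is a variant-specific effect of overexpression. It leaves open whether the proteins differ in activity or abundance, whether the native variant is required for tolerance, and whether vines would resist drought.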